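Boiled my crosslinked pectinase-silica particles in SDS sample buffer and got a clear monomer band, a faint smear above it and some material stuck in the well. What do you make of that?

It looks like partial crosslinking. The monomer is enzyme that was adsorbed but never covalently joined to anything, the smear is probably linked oligomers, and the material in the well is large crosslinked aggregate, possibly with some silica fines. That is a common pattern after mild crosslinking.

The gel exaggerates the monomer's share, because well crosslinked protein stays on the particles or never enters the gel. To estimate it, run an equal amount of uncrosslinked particles alongside, spinning both hard after boiling and loading only the supernatant. Include free enzyme too, since glycosylated fungal pectinases can smear on their own.

Boiling SDS is far harsher than your process, so this needn't mean the particles will leak. Shake them in reaction buffer at working temperature for one batch time, remove them, and assay the liquid. If it has little activity and reuse is good, leave the method alone. If they do leak, raise the crosslinker concentration or the time, and keep the mildest treatment that stops it. For a short, cold glutaraldehyde step on bare silica, test from 0.5% up to 10%, since links between proteins can form slowly there. Check activity at each level, as your pectinase may not tolerate the top end.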